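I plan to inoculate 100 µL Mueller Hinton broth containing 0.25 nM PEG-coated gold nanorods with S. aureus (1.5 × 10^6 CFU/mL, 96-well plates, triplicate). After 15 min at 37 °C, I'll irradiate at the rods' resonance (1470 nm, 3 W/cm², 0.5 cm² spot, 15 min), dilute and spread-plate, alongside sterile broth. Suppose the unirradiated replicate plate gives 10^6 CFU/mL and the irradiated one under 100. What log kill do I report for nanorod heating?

The counts give a drop of more than four logs, but crediting that to the rods depends on what else absorbs the beam. Water absorbs strongly at 1470 nm, at roughly 30 per cm. Your 100 µL stands about 3 mm deep, so the broth will absorb essentially all the light entering it, mostly in the first millimetre, with or without gold.

Your beam carries 1.5 W, of which about 1 W enters a standard well. Warming 100 µL takes only 0.42 J per degree, so the initial rise would be roughly 2 °C per second. Conduction and evaporation will slow that, but you should expect lethal temperatures within a few minutes and substantial evaporation, possibly to dryness. The rods can add little heat when the water already captures the light. Neither sterile broth nor an unirradiated plate would reveal this.

Residual CTAB, if the rods were grown in it, could also kill S. aureus. However, your unirradiated count is close to the inoculum, so toxicity in the dark is far too small to explain the result.

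You therefore can't report a log kill for nanorod heating. You can report a reduction of more than 4 logs for irradiation with rods present, provided your plating can detect 100 CFU/mL, but I would expect bacteria in rod-free broth to fall below detection too. Add that laser-only control, and measure temperature and volume loss. To test the rods properly, use ones resonant near 808 nm, where water absorbs roughly a thousand times less, and calculate the kill relative to identically irradiated rod-free wells.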